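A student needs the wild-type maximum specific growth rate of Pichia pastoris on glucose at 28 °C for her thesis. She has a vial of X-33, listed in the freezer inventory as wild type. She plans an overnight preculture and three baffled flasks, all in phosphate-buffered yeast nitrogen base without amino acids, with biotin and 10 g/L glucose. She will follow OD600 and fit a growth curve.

Question 1. Will her plan deliver the number she needs?

It will probably give too low a rate. X-33 was derived from the histidine auxotroph GS115, and its His4 enzyme is still defective, with glycine in place of the conserved cysteine at position 557. It grows without histidine, but slowly, so her curve may reflect histidine synthesis more than glucose use.

X-33 also has over 70 other mutations from GS115 and an altered cell wall, which histidine cannot correct. For a wild-type value, she should obtain the unmutagenized ancestor, Y-11430 (CBS7435).

Question 2. How should she prepare the medium to measure X-33 as well?

She should add filter-sterilized L-histidine to both the preculture and the main flasks. Along with her glucose, the base contains 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin, and 100 mM potassium phosphate at pH 6.0.

The dose depends on biomass. By general yeast estimates, a gram of glucose yields 0.5 g of dry cells, and a gram of cells needs 10–15 mg of histidine. Her 10 g/L glucose should give 5 g/L of cells, requiring 50–75 mg/L. The conventional 40 mg/L could run out, so 80 mg/L is a sensible start.

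Question 3. How does she obtain and verify the rate?

She runs replicates at 0, 80 and 160 mg/L histidine with both strains and reads OD hourly. The slope of ln(OD) against time during exponential growth gives µ, separate from any lag. She accepts 80 mg/L if doubling it does not raise µ, and otherwise tests higher doses.

The size of the error without histidine is not well established, so she calculates her own as 1 − µ(without)/µ(with). Y-11430 should respond little, and any gap remaining between the supplemented strains suggests effects of the other mutations. She reports each rate with its strain and histidine dose.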